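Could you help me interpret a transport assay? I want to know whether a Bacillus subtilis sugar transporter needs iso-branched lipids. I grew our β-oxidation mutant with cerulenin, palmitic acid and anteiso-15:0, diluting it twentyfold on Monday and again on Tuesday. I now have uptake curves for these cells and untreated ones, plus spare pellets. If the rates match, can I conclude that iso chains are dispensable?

Measure the iso chains in a spare pellet first, using GC/MS of fatty acid methyl esters. Matching rates cannot show that a lipid is dispensable if it is still there.

Your schedule leaves one part in 400 on paper, but that best case ignores anything synthesized after the drug went in. Expect something nearer five to eight passages for cells to adapt and lose their native chains. This estimate rests on little evidence, from heavy water medium, so your own chromatograms must decide.

If iso chains remain, choose the highest level your conclusion could tolerate and start again. Find a dose of your cerulenin batch that stops growth yet allows rescue by the supplements, and add it fresh. Dilute 1:20 whenever OD600 reaches 0.8–1.0, taking a GC/MS sample every time. Also inoculate an inhibitor-only flask each time. It will reveal a failed block by growing, though it can miss low-level synthesis. Recheck the drug if the iso peaks level off.

Repeat the uptake assay once you reach your limit, and report the composition of the cells you assayed.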